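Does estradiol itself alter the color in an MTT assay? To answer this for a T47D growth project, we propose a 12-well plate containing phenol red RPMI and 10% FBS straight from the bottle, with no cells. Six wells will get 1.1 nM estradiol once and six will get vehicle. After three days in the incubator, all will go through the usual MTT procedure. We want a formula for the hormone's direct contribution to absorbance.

An MTT reading is the sum of a background from medium and reagents, a signal from cellular metabolism, and any direct contribution from the test compound. Write this as A = B + kN + D, where N is cell number and k is the signal per cell.

Subtracting vehicle from estradiol wells cancels B, leaving D plus the difference in kN. In a growth assay, that cellular difference depends on the feeding schedule. T47D cells release something into unchanged medium that raises baseline growth and blunts the estradiol response, which is why such assays need complete daily replacement of medium and treatment.

Here N is zero, and the medium has never been on cells. Nothing is present to release the factor or respond to it, however it acts. The expression reduces to:

D = mean A(estradiol) − mean A(vehicle)

A difference near zero therefore means just what it appears to mean: estradiol adds no detectable color at this concentration. Dose once, leave the plate for three days, and report the difference between the two six-well means.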